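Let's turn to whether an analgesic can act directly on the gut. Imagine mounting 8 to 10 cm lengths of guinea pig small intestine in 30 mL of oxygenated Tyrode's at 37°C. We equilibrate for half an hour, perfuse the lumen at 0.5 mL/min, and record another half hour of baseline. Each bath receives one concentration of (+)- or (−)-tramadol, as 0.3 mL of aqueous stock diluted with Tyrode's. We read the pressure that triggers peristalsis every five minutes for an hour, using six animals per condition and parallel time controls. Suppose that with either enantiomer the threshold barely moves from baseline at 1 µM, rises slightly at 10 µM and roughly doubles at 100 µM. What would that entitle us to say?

Once mounted, your segment has lost its blood supply and its connection to the brain and spinal cord, but it retains the enteric circuits that sense stretch and drive peristalsis. It has half an hour to recover from handling, then repeatedly fills and empties, reaching about two hours in the bath by the last reading. Could fatigue or hypoxia raise its threshold? Drift would have to approach a doubling and occur selectively in the 100 µM baths. This thin-walled preparation normally works well for that long in oxygenated Tyrode's, the nearly flat 1 µM group argues against drift, and your time controls measure it directly. Each segment sees only one concentration, so dose is not confounded with time in the bath.

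At dosing, the tissue experiences a 1% addition of mostly physiological solution. Any change in temperature or osmolarity is far too small to explain the effect. Tramadol then diffuses through the thin outer muscle to the myenteric plexus within minutes, so an hour of readings should capture the response. Without a liver, conversion to O-desmethyltramadol should be slight, and any formed locally is diluted into 30 mL, making the parent drug the likely agent.

You could say that both tramadol enantiomers inhibit peristalsis by acting directly on the guinea pig intestinal wall, in a concentration-dependent way and without an obvious difference between them at these concentrations. The marked effect occurs at 100 µM, well above therapeutic plasma levels of roughly 1–3 µM, so the parent drug appears to be a weak direct inhibitor at ordinary systemic exposure. Similar responses need not mean identical mechanisms, and assigning them to opioid receptors, monoamine uptake or other targets would take antagonist experiments, starting with naloxone.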